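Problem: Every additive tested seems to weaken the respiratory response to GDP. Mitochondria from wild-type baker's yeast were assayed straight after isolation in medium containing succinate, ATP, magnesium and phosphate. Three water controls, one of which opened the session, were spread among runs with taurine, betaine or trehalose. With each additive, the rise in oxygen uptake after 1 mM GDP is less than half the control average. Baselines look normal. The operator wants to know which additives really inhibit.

Likely cause: The control average contains the preparation's first GDP trace. That trace can show roughly 2.3-fold stimulation, while subsequent aliquots stay near 1.25-fold for hours. Among three controls, it can create almost 60% apparent inhibition. Spreading out the controls cannot balance something that happens once.

Remedy: Plot each increment, meaning the GDP rate minus its own baseline, in run order. List the opening trace separately. If the remaining controls agree, compare them with the additive runs they bracket. Otherwise, repeat the experiment. Record an untreated trace, wait 15–30 minutes, and run water controls until two in succession match within your usual error. Then interleave additives and water in balanced order, ending with water.

Further check: A small response alone does not mean the mitochondria have failed. On the plateau, adding 1 mM ADP after GDP should bring respiration to about twice baseline.

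Limits: The drop is known from a single laboratory and strain, and its cause is untested, so confirm that each new preparation has settled.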